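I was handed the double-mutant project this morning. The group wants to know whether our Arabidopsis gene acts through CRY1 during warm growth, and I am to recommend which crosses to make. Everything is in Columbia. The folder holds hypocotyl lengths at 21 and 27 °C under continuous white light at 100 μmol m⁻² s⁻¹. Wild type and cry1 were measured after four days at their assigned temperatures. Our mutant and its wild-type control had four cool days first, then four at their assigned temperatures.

I could normalize each mutant to its control and compare them, but these schedules give CRY1 opposite apparent roles. Warmed from germination at 100, wild type barely responds and cry1 responds strongly. After cool pre-growth, wild type more than triples in length and cry1 has the smaller percent response. Any resemblance or contrast between our mutant and cry1 could therefore come from the schedule.

First, I need one combination of intensity, schedule and day length for all genotypes. In continuous light or long days, I can use about 10 from germination, where cry1 also falls below wild type, or 100 with pre-growth. Eight-hour days can give a strong response even at 150 without pre-growth, though I would have to compare photoperiods in our cabinets. I'll provisionally keep continuous light at 100, grow everything for four days at 21 °C, and move half to 27 °C for four more.

Second, I'll pilot wild type and cry1 at 10, 40 and 100. The reversal is known from just one laboratory and one allele, and our lamps may shift things.

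Third, I'll measure at least 30 seedlings per group in three biological replicates. From the means I'll calculate 100 × (L27 − L21)/L21, then divide each mutant's increase by wild type's. I'll show millimeters too, because a seedling that starts tall scores a lower percentage for the same gain.

Fourth, I'll check the right controls. After transfer in white light, pif4 should hardly respond and phyB should keep about a third of the response. If I need to examine phytochrome signaling without cryptochromes, I'll use continuous red light at 10 for four days. There, phyB should hardly respond and pif4 should keep somewhat under half.

Only then will I recommend crosses. Even a reduced response in both mutants won't prove that they share a pathway, or that CRY1 directly promotes warm signaling.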